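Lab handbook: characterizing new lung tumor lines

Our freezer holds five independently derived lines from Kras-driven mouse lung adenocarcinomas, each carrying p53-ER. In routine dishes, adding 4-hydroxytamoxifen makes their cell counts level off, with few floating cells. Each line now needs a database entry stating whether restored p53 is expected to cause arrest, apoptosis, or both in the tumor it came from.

1. **Base the entry on 3D cultures, with monolayers alongside.** Plastic can conceal p53-driven apoptosis, producing a false "arrest only" label.
2. Seed roughly 5,000 cells per chamber in cold Matrigel and medium (3:2), solidify at 37°C, and feed. Leave 48 hours so that separate colonies form.
3. Supply fresh 100 nM 4-hydroxytamoxifen or vehicle daily for 72 hours. Include fusion-negative cells in each format to reveal toxicity from the inducer.
4. Stain in place with calcein AM and ethidium homodimer, since harvesting may discard dead cells. Score dead / (live + dead) through several planes.
5. Assay sister wells for cleaved caspase-3 and BrdU incorporation, because apoptosis and arrest can coexist.
6. Enter "apoptosis" when dead fraction and caspase staining both increase over format-matched vehicle. Death restricted to large colony cores does not qualify, as it can be spontaneous.
7. Record each format's outcome, and verify with tumor TUNEL and Ki67 where possible. Support comes from a single mouse model, and labs disagree, so check every line.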